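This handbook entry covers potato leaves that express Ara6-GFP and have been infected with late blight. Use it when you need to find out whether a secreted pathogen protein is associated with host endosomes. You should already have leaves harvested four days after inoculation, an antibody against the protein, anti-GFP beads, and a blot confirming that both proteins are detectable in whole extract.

The customary preparation discards the 30,000 × g pellet, which risks losing most effector-bearing host compartments.

1. Homogenize without detergent to preserve membranes, and remove debris.
2. Spin at 30,000 × g and use this pellet for your primary capture, because larger endocytic compartments sediment here.
3. Pellet the supernatant at 100,000 × g and capture separately, because the preference is not established in potato.
4. Compare total effector and effector per captured bait in eluates from equal tissue, because crude pellets can both look positive yet purify very differently.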